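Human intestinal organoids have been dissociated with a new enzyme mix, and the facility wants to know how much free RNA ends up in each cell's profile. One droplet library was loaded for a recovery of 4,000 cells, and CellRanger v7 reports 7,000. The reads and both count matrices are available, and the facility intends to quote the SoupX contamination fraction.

Consider a cluster with N total UMIs, of which a fraction ρ is ambient. Genes it never expresses, making up a share s of ambient RNA, contribute about m = ρNs counts. Hence ρ = m/(Ns).

An empty droplet holds only ambient RNA, so a cluster of empties gives m ≈ Ns and ρ ≈ 1. If the 3,000 unexpected calls form such clusters, they can drag the library's estimate up severalfold, and the enzyme gets the blame.

It follows that they must go before estimation. If the log UMI histogram has a separate low peak, rerun with `--force-cells` at 1.2 × 4,000 = 4,800. Forcing keeps the highest-count barcodes, so a surviving piece of that peak shows that the good cells are included. Raise the number if none survives. Remove barcodes below this library's trough unless they cluster with distinctive markers, recluster, and run `autoEstCont` with the full raw matrix as background.

This mechanism is likely but unproven, and 1.2 is a starting guess. Quote the fraction only if it persists at nearby caps.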